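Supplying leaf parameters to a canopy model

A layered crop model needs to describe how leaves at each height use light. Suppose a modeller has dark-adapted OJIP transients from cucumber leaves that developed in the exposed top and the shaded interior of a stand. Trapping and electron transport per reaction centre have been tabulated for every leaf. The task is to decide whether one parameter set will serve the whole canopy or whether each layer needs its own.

The initial slope of a fluorescence transient reflects both trapping and the movement of excitation from closed centres to open ones. The standard JIP-test ignores this connectivity and therefore underestimates fluxes per centre. Because sun and shade leaves can differ in connectivity, allowing for it may shift their flux ratio by something like a quarter. A canopy model could otherwise inherit a false or inverted gradient.

The remedy uses fluorescence at 50, 100 and 300 µs, at 2 ms (FJ) and at maximum (Fm), with F50 as the origin for every quantity, including the fluxes.

VJ = (FJ − F50)/(Fm − F50)

W = (F100 − F50)/(FJ − F50)

WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)

C = (WE − W)/[VJ × W × (1 − WE)]

Multiply each leaf's fluxes by its individual 1 + C, and test for layer differences before and after. Similar C across layers merely rescales the inputs. If the gradient disappears or reverses, run the canopy model both ways and report that dependence. Corrected fluxes lack independent verification, so compare both versions with chlorophyll content and carbon gain per absorbed photon.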